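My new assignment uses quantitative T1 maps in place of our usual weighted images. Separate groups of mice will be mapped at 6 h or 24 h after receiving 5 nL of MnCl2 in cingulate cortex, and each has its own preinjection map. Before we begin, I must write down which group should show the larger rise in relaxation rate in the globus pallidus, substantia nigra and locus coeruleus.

The rise in 1/T1 tracks local manganese, so changing the readout leaves the kinetics alone. I am tempted to put the farthest nucleus last, but 8 mm at roughly 5 mm/h takes under two hours. What matters afterward is which regions still receive manganese as the deposit runs out.

I will predict that the locus coeruleus is higher in the 6 h group. Pallidum and nigra should be higher at 24 h, possibly because the loaded striatum keeps feeding them. The supporting evidence is thin, so I will check source depletion and each direction in our maps.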